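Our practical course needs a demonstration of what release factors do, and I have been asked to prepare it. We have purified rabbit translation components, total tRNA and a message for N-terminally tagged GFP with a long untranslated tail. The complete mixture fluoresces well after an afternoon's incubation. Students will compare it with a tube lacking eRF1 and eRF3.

Both tubes might turn out green. Ribosomes left for hours can apparently misread the stop and keep going, and GFP often tolerates extra residues. I should have the class compare protein lengths. I will predict the added mass, at 0.11 kDa for each codon up to the next in-frame stop or message end, and blot for the tag with and without RNase A. Heavier bands that survive digestion in the omission tube would reveal the dependence. Evidence across labs is uneven, so I will try our rabbit mixture before writing the handout.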